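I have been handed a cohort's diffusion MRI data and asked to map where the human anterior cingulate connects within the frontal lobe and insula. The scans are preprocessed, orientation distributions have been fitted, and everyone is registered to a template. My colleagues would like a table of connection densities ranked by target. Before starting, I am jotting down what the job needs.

The insular and ventrolateral prefrontal routes run sideways through large anterior–posterior bundles. Those bundles dominate the orientation distributions, so ordinary tracking could rank real connections near zero.

If my first run shows that pattern, I will compute the across-person standard deviation for each aligned voxel and direction in the deep frontal crossing. Dividing each person's amplitudes by it should favor weak, consistent orientations when I retrack with identical settings. Evidence is thin, with none for multi-tissue deconvolution, so I will check trajectories against tracer anatomy and supply both tables.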